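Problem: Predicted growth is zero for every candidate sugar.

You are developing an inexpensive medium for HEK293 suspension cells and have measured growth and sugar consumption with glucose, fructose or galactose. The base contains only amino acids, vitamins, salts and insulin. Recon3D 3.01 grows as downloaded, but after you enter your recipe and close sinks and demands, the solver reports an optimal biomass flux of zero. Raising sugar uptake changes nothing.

The likely cause is a break in lipid synthesis. The model makes real acyl-CoAs but cannot turn them into Rtotal, Rtotal2 and Rtotal3, its generic acyl groups. Lysophosphatidic acid and the biomass phospholipids downstream are therefore blocked. The downloaded version grew because a triglyceride sink ran backwards. Do not reopen it, as that free fuel would distort your sugar comparison.

To fix the break, add the cytosolic reaction oleoyl-CoA + palmitoyl-CoA + stearoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Then add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Check that phosphatidylcholine, phosphatidylethanolamine, phosphatidylserine and biomass can now be formed.

If growth remains zero, give each of the four donors a temporary demand and maximise it. A single unavailable donor stops the whole reaction. Look first at the octadecadienoyl isomer, since linoleate cannot be made by human cells and is absent from your base.

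Before comparing sugars, shut all uptake and make sure no ATP or carbon appears from nothing. The equal donor ratio is assumed, so restored growth does not establish that lipid fluxes are right.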